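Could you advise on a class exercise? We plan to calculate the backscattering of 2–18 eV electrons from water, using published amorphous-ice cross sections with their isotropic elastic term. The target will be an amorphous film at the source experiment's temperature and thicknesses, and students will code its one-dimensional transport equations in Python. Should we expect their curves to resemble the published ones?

Cross sections extracted through a model can mislead when moved to another material or geometry. These ones can scatter too weakly in three-dimensional simulations of liquid water, making thermalization distances too long. Reports are mixed, so for a liquid you would check against photoinjection and radiolysis distances, and favour liquid-derived elastic paths and angles.

Whether the phase or the one-dimensional analysis is responsible is unknown, but either explanation requires a departure from the original conditions. You are keeping the film, the equations and the measured quantity for which the values were fitted.

Expect agreement about as good as the original fit. It won't independently confirm the physics, but your exercise doesn't need it to. Give the students the ice tables unscaled, and keep the isotropic term.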